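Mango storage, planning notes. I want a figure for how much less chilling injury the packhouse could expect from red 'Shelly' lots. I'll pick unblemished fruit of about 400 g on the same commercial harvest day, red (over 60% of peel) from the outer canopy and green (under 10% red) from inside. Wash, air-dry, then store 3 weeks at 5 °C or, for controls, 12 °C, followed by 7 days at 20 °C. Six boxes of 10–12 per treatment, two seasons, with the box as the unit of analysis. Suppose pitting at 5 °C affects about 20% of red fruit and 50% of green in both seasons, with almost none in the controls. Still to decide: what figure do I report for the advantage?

Colour is tied to canopy position here, so red fruit may also differ in maturity, dry matter and sun exposure. Could ripeness account for some of the gap? It could, and that would matter if I were claiming that the pigment protects the peel. But the packhouse's red fruit will also come from the outer canopy on a commercial harvest day, bringing the same differences with it. Those are part of the advantage I want to measure, so no adjustment is needed.

Report pitting in about 20% of red fruit against 50% of green, after 3 weeks at 5 °C and 7 days at 20 °C. That is 30 percentage points less, or a 60% relative reduction. Give a confidence interval from the box-level values, with season as a block, and show both seasons. The nearly clean 12 °C controls support calling the pitting chilling injury.

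For the packhouse summary, I'll write that well-coloured red lots should have about 30 fewer pitted fruit per 100 than green lots under this storage regime.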